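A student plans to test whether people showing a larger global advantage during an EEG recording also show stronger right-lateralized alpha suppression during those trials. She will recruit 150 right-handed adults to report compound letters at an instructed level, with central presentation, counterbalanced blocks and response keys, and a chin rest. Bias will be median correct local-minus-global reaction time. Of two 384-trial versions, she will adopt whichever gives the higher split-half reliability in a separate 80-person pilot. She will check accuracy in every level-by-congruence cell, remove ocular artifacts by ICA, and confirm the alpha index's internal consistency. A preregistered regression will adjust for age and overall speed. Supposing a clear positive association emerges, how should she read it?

My first concern is that subtracting two reaction times can remove much of the stable variation between people. Here, though, there are 384 trials, reliability is assessed beforehand, and the alpha index gets its own check. Choosing the better version may slightly flatter its pilot reliability, but it cannot capitalize on chance in a separate sample. Remaining random error would tend to weaken the association.

Could the more reliable version be reliable for the wrong reason? People who cannot resolve the small letters, or who keep answering at the wrong level, might produce very consistent scores unrelated to global bias. The first group should make excess errors on local trials, and the second should fail on incongruent ones. Her cell-by-cell accuracy check should expose both, even where overall accuracy looks acceptable.

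Next I wonder about other sources of asymmetry. Central presentation, the chin rest and ocular correction make stimulus position and eye artifacts unlikely explanations. Responding suppresses sensorimotor rhythms in the alpha band, but counterbalanced keys give little reason for that activity to track global advantage. Age and general slowness could influence both measures, and both are in the regression.

That leaves what the association means. Both measures come from the same trials, so it could reflect a lasting disposition or the way people allocated attention and effort that day. Alpha lateralization might contribute to the advantage or simply accompany it. These possibilities limit a causal or trait claim, but her question is only whether the two go together during the recording.

I would go ahead as planned and read the result as evidence that, among right-handed adults doing this task, those with a larger global advantage also tend to show stronger right-lateralized alpha suppression, allowing for age and overall speed. I am fairly confident that the risk of an artifact driving that result is low.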